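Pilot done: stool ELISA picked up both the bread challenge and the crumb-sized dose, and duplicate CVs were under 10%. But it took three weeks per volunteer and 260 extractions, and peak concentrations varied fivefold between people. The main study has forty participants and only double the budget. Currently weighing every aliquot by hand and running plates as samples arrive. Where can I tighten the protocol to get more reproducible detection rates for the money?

Your biggest saving is fewer, better timed samples. The assay is performing well, and fivefold variation between people is unsurprising given differences in transit and stool mass.

1. Reanalyse the pilot as though you'd collected only a baseline and days 1 to 3 after each dose. Use the smallest schedule that retains your detections, and freeze later samples for testing if those are negative.
2. Concentrate on the crumb dose, giving it first so you avoid the long washout after bread. Allow four collection days, then give bread to only about ten people. That is roughly 200 extractions at four per challenge.
3. Don't economise on the gluten-free run-in. Allow two weeks (a cautious estimate) and require a negative baseline. Peptides from bread or a normal diet can reappear a week or more later, even after negative stools, and mimic a crumb dose. Treat any pilot crumb positives that soon after either as indeterminate.
4. Homogenise before subsampling, since duplicate wells don't capture patchiness. Extract a tenth of samples twice to measure that error.
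5. Keep weighing, but accept a range around the target mass and adjust the buffer volume to match.
6. Freeze samples and run full plates from one kit lot, keeping each person's samples together and including a pooled low positive on every plate.

Standardise the dose and accompanying meal, and define detection beforehand as any sample above a fixed cutoff within the window. Forty people gives a confidence interval of about 15 percentage points either way at worst. I'd spend any savings on repeating the crumb dose before any bread, which shows directly how reproducible detection is.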